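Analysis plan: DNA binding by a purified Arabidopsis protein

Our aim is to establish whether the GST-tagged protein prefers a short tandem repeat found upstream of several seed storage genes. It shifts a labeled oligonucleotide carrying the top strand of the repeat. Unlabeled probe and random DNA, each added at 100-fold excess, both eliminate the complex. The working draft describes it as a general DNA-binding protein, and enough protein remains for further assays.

The conclusion will rest on directly measured affinities for both strands, the duplex and scrambled controls, because the existing gel is compatible with strong selectivity.

When protein is limiting and probe is saturating, the fraction of signal surviving competition is about 1/(1 + x/r). Here x is the fold excess, and r is the competitor's dissociation constant (Kd) divided by the probe's. DNA that binds ten times more weakly would still remove about 90% of our band. Moreover, no dose of random competitor could reveal a preference for the untested bottom strand.

1. We will prepare the top strand, bottom strand and annealed duplex, each with a scramble of equal length and composition.
2. We will vary the repeat count at fixed total length to find where binding plateaus, since a lone copy could give a false negative.
3. For surface plasmon resonance, we will capture each biotinylated DNA at about 60 response units. We will inject a blank and 50, 100, 200, 400 and 800 nM protein, with three minutes of association and ten of dissociation, then adjust concentrations to bracket each Kd.
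4. We will fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration, or take koff/kon if simple kinetics fit. Because repeats offer several sites, preferences will be ratios of apparent Kd values. Binding too weak to fit will receive only a lower bound on Kd.
5. We will check that GST alone does not bind and that a binding-site mutant, if available, binds less. Should the assays disagree, we will rerun the gel with the tightest binder, subsaturating protein and graded competitor doses, bearing in mind that buffer and immobilization may contribute.

Meanwhile, the draft will state that the protein binds DNA, including unrelated DNA in excess, and that its preference is undetermined. Similar affinities would support nonspecific binding among the sequences tested. Neither outcome would establish promoter targeting in plants.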